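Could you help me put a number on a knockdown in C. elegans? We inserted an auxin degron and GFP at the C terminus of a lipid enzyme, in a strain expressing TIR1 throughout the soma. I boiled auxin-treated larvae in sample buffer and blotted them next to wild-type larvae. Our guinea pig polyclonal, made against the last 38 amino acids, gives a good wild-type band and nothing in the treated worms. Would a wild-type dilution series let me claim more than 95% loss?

Wild-type dilutions would measure sensitivity to the untagged enzyme, and your claim concerns the fusion. Antibodies to a short terminal peptide can depend so heavily on its free end that adding a tag removes all binding, even in boiled samples. This is sparsely documented, but one experiment will settle it for your serum.

Collect stage-matched wild-type worms, tagged worms without auxin and tagged worms with auxin. The untreated tagged sample matters most. Blot the set twice, using your serum on one membrane and an antibody to another part of the enzyme on the other. Anti-GFP will do, though it cannot reveal untagged enzyme.

Look in untreated tagged worms for a band at the enzyme's usual size plus the whole tag. If your serum shows it, carry on using it. If only the second antibody does, quantify with that one. If neither does, establish expression first.

Then calculate loss as 1 − (treated / untreated), using loading-corrected signals in the linear range. Dilute untreated tagged lysate instead of wild type. To claim over 95%, a twentyfold dilution must remain detectable and exceed your treated signal. Check for surviving smaller fragments too.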